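The chemicals that prepare soft material for a microscope can also move it, and the result may look perfectly natural. Take fixed cell nuclei, acidified to make a DNA dye blink for super-resolution imaging. Add the acid abruptly and they shrink, for reasons still unknown. Distances then read short and densities high.

Or take amyloid plaques in Alzheimer's model mice. Paraformaldehyde followed by formic acid can leave one peptide hazy while another stays much the same, possibly because fixation is too weak. These cases needn't share a mechanism, but in both you could mistake the preparation's geometry for the animal's.

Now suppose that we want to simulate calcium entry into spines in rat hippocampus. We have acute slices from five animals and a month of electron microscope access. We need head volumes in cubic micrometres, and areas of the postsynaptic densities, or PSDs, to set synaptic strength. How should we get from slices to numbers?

Whatever we choose, we'll be measuring after treatment and making claims about life. If the head contracts like those nuclei, our calcium gets crowded into too little space. And like the two peptides, head and PSD may respond differently.

In mouse cortical slices, aldehyde immersion and ordinary dehydration can indeed shrink heads while sparing PSDs. Ignore that, and concentration changes come out about 1.8 times too high. Enlarge everything together, and PSD areas come out about 50% too large. Laboratories disagree about the effect, and for rat hippocampus we can only suspect it.

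So test it. Process half of each animal's slices chemically, and high-pressure freeze the rest within minutes, followed by freeze-substitution. Measure roughly 300 random profiles each way. Find the multiplier that brings fixed head areas onto the frozen distribution, and take its square root for diameter. Then calibrate PSD length on its own. Your starting guesses, until the rat measurements replace them, are ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs.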